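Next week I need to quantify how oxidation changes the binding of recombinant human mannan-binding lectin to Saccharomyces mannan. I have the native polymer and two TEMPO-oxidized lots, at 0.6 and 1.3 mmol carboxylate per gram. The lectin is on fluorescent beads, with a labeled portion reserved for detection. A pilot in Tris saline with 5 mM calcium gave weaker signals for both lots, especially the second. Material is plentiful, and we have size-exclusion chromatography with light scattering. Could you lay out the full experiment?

Build the experiment around a calcium series. Your pilot buffer can overstate the oxidized lots' disadvantage, even though calcium exceeds their carboxylates many thousandfold. Raising it to 30 mM or more can win back some of the signal, but expect a gap to remain.

1. Make 20 mM Tris, 150 mM NaCl and 0.1% Tween-20 at pH 7.4 in three versions, containing 5, 30 and 100 mM CaCl₂. A well must stay in the same version for capture, washes and detection.
2. Dilute all three polymers twofold from 100 ng/mL in each version. Continue far below 3 ng/mL, where native mannan may still saturate the readout.
3. Include blanks for every buffer, and verify that EDTA in excess of the calcium eliminates binding.
4. Subtract the blanks and select an unsaturated signal that the curves share. For each lot and buffer, R is the oxidized concentration needed to reach that signal divided by the native concentration needed. A declining R with a stationary native curve reveals a buffer-dependent deficit.
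5. Take your headline value from the lowest calcium level at which R has stopped declining, and add levels if that is unclear. Only this residual is beyond rescue by calcium. Publish R at every level.
6. Compare 30 mM calcium with 5 mM calcium plus 75 mM extra NaCl, which has the same ionic strength. Similar recovery points to general charge screening. The mechanism is unsettled, so this control is worthwhile.
7. Measure molar masses by light scattering before attributing the residual to chain breakage. A changed elution profile alone does not prove shortening.

Describe the outcome as relative sandwich activity, since it reflects both capture and detection and cannot give affinity per residue. High calcium is a diagnostic condition, so add a run near 1.2 mM free calcium if you intend to discuss binding in blood.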